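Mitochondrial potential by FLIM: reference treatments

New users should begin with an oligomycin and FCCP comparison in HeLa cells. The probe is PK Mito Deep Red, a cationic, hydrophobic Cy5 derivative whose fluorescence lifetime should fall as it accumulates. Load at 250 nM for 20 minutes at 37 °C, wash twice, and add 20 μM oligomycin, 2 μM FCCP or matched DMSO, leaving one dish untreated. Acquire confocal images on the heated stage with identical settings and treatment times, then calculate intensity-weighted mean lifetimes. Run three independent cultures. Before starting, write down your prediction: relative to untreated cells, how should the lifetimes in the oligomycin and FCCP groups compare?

The oligomycin and FCCP comparison was established with respiring mitochondria and mobile cations such as TMRM. It assumes that respiration sustains the potential and that dye can redistribute. Your HeLa cells, although glycolytic, do respire, so blocking ATP synthase should modestly raise their potential, while FCCP collapses it.

Your dye is more hydrophobic than TMRM, and washing removes the external supply, which could limit further uptake after oligomycin. However, it is not covalently anchored. Residual cellular dye can still redistribute, and hyperpolarised mitochondria retain it better than controls, so washing should limit the size of the shift without changing its direction.

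Could dye in other organelles explain the changes? It would need to contribute a substantial share of the photons. At 250 nM followed by washing, polarised mitochondria should dominate. Dye may enter other membranes after FCCP, but that dilution results from depolarisation and also relieves quenching.

Predict a shorter lifetime with oligomycin, because more concentrated dye quenches itself more, and a longer lifetime with FCCP, probably the larger shift. DMSO should match untreated cells.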